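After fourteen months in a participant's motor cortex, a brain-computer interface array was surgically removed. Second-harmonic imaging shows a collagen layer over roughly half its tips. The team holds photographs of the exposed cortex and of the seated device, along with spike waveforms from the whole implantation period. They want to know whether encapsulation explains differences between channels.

The image records the array after insertion, residence, and removal. Each stage can put collagen over a tip: insertion can leave pia unpierced, residence can produce scar, and removal can drag pia onto it. Coverage alone therefore cannot measure fibrosis.

The first and third histories predict that the layer carries the original surface vessels. So trace vessel walls in the tip-facing view, reflect the traces, and overlay them on the exposed cortex, locating the grid from the photograph of the seated device. Corresponding paths identify native pia.

Those two histories differ in whether the tips reached neurons. So inspect waveforms within the matched area. Large spikes that persist into late sessions support displacement at removal. Spikes that faded could reflect gradual lifting, while consistently poor signals cannot separate the possibilities.

It follows that pial coverage must stay out of the fibrosis score. Relate only probable new growth to channel quality, then repeat with unresolved electrodes included. The matching rests on limited evidence and cannot exclude accompanying scar, so verify that deliberately misaligned overlays agree less well.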